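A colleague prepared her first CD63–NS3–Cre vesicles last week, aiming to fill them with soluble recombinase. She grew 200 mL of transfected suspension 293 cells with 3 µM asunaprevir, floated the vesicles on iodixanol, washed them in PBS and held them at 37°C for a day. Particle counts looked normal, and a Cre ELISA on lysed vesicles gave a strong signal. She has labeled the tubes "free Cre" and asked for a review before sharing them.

Calling this material free Cre would mistake packaging for release. The ELISA does not separate soluble enzyme from intact fusion, and vesicles made under asunaprevir carry almost exclusively the latter. Her warm incubation will have changed little, and extending it to three days should not help. Further washing is no assured remedy, since cleavage also stalls in vesicles that never met the drug.

She should repeat production with no inhibitor. NS3 apparently acts slowly enough for some fusion to enter forming vesicles before it is cut. She should harvest after 48 hours, keep purification at 4°C and blot or freeze straight away.

The existing batch makes a useful uncleaved marker. On an anti-Cre blot of cells and vesicles, free Cre should run near 38 kDa plus tags, with fusion roughly 60 kDa above it. She should report free/(free + fusion) alongside free Cre per particle, include an unanchored Cre control and confirm detergent-sensitive protection from proteinase K. Evidence for the improvement is qualitative, so her own side-by-side blot should decide what goes on the label.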